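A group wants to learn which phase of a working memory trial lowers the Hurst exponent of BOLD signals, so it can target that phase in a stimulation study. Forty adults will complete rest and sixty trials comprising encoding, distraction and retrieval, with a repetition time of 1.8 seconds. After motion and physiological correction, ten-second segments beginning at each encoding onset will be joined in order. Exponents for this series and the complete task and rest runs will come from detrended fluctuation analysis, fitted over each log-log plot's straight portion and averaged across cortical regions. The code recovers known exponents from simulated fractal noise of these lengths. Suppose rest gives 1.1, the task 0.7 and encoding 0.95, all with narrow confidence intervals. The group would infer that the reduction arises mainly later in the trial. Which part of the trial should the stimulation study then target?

Motion and physiological noise can shift a Hurst exponent, but both are corrected, and forty participants with narrow intervals make sampling error an unlikely source of these gaps. The simulations also show that short series do not seriously bias the estimator. They show this for uninterrupted fractal noise, however, and the encoding series is sixty fragments with the intervening time removed.

At a repetition time of 1.8 seconds, each fragment holds five or six samples. Detrended fluctuation analysis measures how fluctuations grow across a range of window sizes, so nearly every useful window will cross a join. A window of thirty samples spans five or six different trials. The slope therefore mostly describes how the signal varies from one trial to the next, with a contribution from the jumps at the joins. It says little about dynamics within encoding, however straight the fitted portion looks.

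Could this produce 0.95 even if encoding mattered as much as any other phase? A repeating task adds fluctuations around the trial period, which can flatten the plot at longer scales and lower the whole run's exponent. Sampling the same portion of every trial removes much of that cycle while retaining slow variation across trials. The exponent could then move back towards the resting value whichever phase was sampled. Distraction and retrieval might each give 0.95 too, and there is no reason for the phases to average to 0.7. The haemodynamic delay further weakens the attribution, since the first seconds of each fragment reflect earlier activity and some of the encoding response falls beyond its end.

The size of the splicing effect is uncertain, but it is clear that these three numbers cannot locate the reduction. They justify no stimulation target, including the later phases. The group should defer that choice and compare continuous runs in which encoding, distraction and retrieval demands are varied separately, holding trial timing fixed and fitting the same range of scales. A phase whose manipulation moves the exponent would be a defensible candidate.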